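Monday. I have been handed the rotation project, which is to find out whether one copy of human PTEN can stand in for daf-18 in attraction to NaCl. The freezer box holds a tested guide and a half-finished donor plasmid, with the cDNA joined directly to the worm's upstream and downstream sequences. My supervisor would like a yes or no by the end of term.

If I finish that donor, I cannot trust a no. With both daf-18 flanks, PTEN can be properly inserted and transcribed yet leave worms behaving as nulls, even though the protein is capable. I will instead follow the native promoter with GFP::T2A, PTEN and its stop, the unc-54 3′ UTR, and a selection cassette that stays in. It is unclear which feature makes this arrangement rescue, so I should drop none. My answer will come from running it against wild type and a matched null on one day, looking for improvement well beyond plate scatter.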